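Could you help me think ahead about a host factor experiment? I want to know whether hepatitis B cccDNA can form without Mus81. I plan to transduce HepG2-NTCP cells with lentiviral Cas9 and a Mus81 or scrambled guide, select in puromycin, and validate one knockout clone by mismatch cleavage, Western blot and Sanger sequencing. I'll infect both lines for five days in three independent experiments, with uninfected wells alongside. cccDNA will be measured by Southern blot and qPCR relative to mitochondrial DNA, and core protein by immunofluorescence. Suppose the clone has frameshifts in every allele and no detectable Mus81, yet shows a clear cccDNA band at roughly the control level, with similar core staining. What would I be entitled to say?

Let's start with what the claim needs, which is cells that lack Mus81 and still make cccDNA. Frameshifts in every allele together with no detectable protein make a strong case for the first part. A truncated product could occasionally escape the antibody, but it would have to retain nuclease activity and partner binding, which is unlikely with frameshifts upstream of or within the catalytic domain.

Next we consider off-target edits or quirks of a single clone. These would be a serious concern if infection had fallen, because we could be blaming the wrong gene. Here, an accidental change would have to bypass an otherwise essential function and restore cccDNA to roughly the control level, which is improbable. Clonal differences in NTCP could conceal a modest effect, but could not produce cccDNA if an indispensable enzyme were missing.

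Could we be seeing the inoculum? Input relaxed circular DNA can contribute to qPCR, but the Southern blot separates it from cccDNA. Similar core staining also supports the presence of a working transcriptional template.

So we are entitled to say that Mus81 is not required for cccDNA formation during de novo infection of these HepG2-NTCP cells, and that its loss has no obvious effect on cccDNA or core expression at day five. We should stop short of saying that it never participates, since another nuclease could substitute, and one time point could miss a delay.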